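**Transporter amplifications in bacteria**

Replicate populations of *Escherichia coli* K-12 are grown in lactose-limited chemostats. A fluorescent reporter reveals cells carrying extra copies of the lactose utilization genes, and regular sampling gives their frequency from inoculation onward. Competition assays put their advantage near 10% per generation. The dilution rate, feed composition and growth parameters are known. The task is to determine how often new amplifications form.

A quick Wright–Fisher fit would put the formation rate roughly three to five times too high, even with matched effective population size. The rate absorbs timing errors, so the curve and selection coefficient look right while the credible region misses the truth.

Model the vessel instead, including ancestor, amplification and other beneficial mutants:

- Growth is gᵢ = rᵢS/(S + k), with maximum rate rᵢ, nutrient concentration S and half-saturation constant k.
- Density follows dxᵢ/dt = xᵢ(gᵢ − D), with dilution rate D.
- Nutrient follows dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y, with feed concentration S₀ and yield Y.

Starting at inoculation, draw Poisson divisions, washouts and mutations in short steps. Train a neural posterior estimator on 10,000–100,000 simulations from broad log-uniform priors, then fit each replicate. Report the rate alongside s = ln(2) × (r_variant/r_ancestor − 1).

This rate remains model-dependent, and the size of the bias rests on limited evidence. Check it by fitting both models to chemostat simulations with known parameters.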